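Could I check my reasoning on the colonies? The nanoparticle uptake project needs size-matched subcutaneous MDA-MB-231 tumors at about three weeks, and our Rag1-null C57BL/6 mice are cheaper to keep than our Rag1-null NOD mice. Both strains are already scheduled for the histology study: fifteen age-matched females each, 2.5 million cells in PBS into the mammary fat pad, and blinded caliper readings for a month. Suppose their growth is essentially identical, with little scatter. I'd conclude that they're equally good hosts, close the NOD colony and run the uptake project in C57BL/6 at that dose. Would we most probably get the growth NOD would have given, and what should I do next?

What would equal growth establish? With fifteen mice each, blinded readings and little scatter, I would trust it for that dose in the mammary fat pad. But the uptake project puts the cells under the skin.

Are the hosts otherwise alike? Both lack mature B and T cells. However, NOD mice have weaker natural killer activity and lack complement C5. Their SIRP alpha also binds human CD47 well, which restrains macrophages. C57BL/6 mice lack these advantages as hosts for human cells.

Why might growth still match? The fat pad is more than a place to put the graft. It supplies vessels, stroma and adipocyte signals that favor breast cancer cells. A large inoculum there could outgrow innate attack in either strain. Would the flank offer the same help? I doubt it. It is a poorer bed, and PBS provides no matrix to shelter the cells. Early losses should matter more, especially with a three-week deadline.

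Could you just wait longer or select matching tumors? That would cost animals and time. It could also change tumor age and macrophage content, which affect nanoparticle uptake.

So I would not count on getting the growth NOD would have given. I think smaller or less consistent subcutaneous tumors in C57BL/6 are more likely, though I cannot say by how much. Keep the NOD colony for now. Run a small flank comparison in both strains, perhaps six mice each, with the intended dose in PBS. Close the colony only if C57BL/6 gives comparable take and usable, matched sizes at three weeks.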